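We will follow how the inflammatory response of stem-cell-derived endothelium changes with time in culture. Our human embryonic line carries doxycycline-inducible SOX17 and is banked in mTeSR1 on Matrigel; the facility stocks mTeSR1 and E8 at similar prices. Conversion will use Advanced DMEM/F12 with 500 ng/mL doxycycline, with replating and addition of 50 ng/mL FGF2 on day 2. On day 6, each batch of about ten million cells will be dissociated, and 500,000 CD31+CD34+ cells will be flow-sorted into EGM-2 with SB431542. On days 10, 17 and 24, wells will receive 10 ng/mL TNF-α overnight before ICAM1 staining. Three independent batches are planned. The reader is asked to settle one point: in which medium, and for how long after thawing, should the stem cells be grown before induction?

Your cells come out of the freezer adapted to mTeSR1 on Matrigel, so E8 would need to offer something to justify adding an adaptation to their recovery. It is simpler and free of albumin, but it saves you no money, and Matrigel and the serum in standard EGM-2 mean the workflow would not be fully defined anyway.

Could mTeSR1 carry something into induction that diverts the cells? Its FGF2 and TGF-β maintain pluripotency, but E8 supplies the same signals, and both are withdrawn when you change to Advanced DMEM/F12. Albumin carryover is hardly a concern when that medium contains albumin itself. The starting medium might shift conversion efficiency, but nothing you describe says E8 would shift it favourably.

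Some cells will then fail to convert or be lost at replating. On day 6, however, you need 500,000 from ten million, which is 5%, or 10% positive if we assume you lose half during sorting. That is a modest demand, and the sort removes most unconverted cells. Afterwards, the endothelium could drift towards a mesenchymal state, which SB431542 is there to restrain. By the first TNF-α treatment, the cells will have been out of stem cell medium for ten days, and all three time points within a batch share the same history. I see no likely way for mTeSR1 to create a false trend in ICAM1.

That leaves timing. Inducing straight after thawing risks uneven survival and density, while prolonged culture gives more opportunity for transgene silencing and culture-adapted variants. A couple of passages allows recovery and expansion with little exposure to either problem.

Grow them in mTeSR1 on Matrigel for two passages after thawing, roughly 10 to 14 days, and start each batch from its own vial on that same schedule. I am confident about the medium, while the exact duration is a sensible convention with a few days' latitude.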